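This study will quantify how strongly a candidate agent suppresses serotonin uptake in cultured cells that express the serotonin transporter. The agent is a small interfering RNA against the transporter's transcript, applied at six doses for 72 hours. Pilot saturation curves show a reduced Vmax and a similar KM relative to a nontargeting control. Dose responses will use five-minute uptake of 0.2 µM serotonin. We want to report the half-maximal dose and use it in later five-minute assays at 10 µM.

Substrate changes the conformations that a transporter occupies, and high serotonin leaves more of this one facing inward. A reversible ligand preferring that state can therefore gain potency with substrate even when KM appears stable. Our agent acts on the transcript, however, and reduces how much transporter is made. It does not bind any conformation of the protein, so we will use the standard analysis for reduced transporter number.

We will confirm linear uptake at both serotonin concentrations, subtract nonspecific uptake and normalize to cell protein. Saturation data will be fitted to v = Vmax[S]/(KM + [S]), and remaining capacity will be expressed as treated Vmax divided by control Vmax.

Uptake at 0.2 µM, as a percentage of the nontargeting control, will be fitted against log dose with a four-parameter logistic curve. The half-maximal dose and its confidence interval will come from independent transfections.

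Because the remaining transporters are ordinary ones, the same fractional reduction is expected at 10 µM. We will carry the dose forward without repeating the titration at that concentration.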